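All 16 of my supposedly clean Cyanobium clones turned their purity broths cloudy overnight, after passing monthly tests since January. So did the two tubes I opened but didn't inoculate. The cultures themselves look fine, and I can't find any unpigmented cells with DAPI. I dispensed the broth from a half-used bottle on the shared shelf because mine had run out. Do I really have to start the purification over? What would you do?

No, I wouldn't start over. Your uninoculated tubes turned cloudy too, so this test says nothing about the clones. The shared broth is almost certainly contaminated, and your DAPI results and earlier tests suggest that the cultures are still clean.

I'd label that bottle, take it off the shelf and warn its other users, then repeat the test:

- Make fresh broth to your usual recipe and autoclave it in the test tubes at 121°C for 15 to 20 minutes.
- Inoculate from all 16 clones with a fresh box of sterile tips, and add a known nonaxenic culture as a positive control.
- Include two unopened blanks, two opened and handled blanks, and two sterile tubes filled with the suspect broth.
- Incubate in the dark at your usual temperature, checking over the first few days and keeping them for two to three weeks for slow growers.

If only the old broth and positive control turn cloudy, you have your answer. Growth in just the handled fresh blanks points to tips, pipettes or the hood, while growth in unopened ones points to the tubes or sterilisation. If a cloudy tube shows no cells under the microscope, it's a precipitate, and fresh broth is again the fix.

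Should an individual clone fail twice with clean blanks, go back to an earlier transfer of it, and repurify only if that fails too. Keep your older flasks until the results are in, especially if any pipette went from the suspect broth back into a culture. In future, incubating each batch of broth tubes for a few days before use will catch this early.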